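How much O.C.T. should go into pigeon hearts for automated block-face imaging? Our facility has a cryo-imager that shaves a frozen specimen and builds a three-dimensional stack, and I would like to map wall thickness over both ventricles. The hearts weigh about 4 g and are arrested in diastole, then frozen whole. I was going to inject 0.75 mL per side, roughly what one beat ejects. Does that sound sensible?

Use about 0.38 mL per side. That is half the predicted stroke volume, calculated as 0.5 × 0.175 × M^1.05 mL for a heart of M grams. One beat's worth sounds cautious, but it can burst the right ventricular wall during freezing, probably because the medium swells once the tissue can no longer stretch. Your imager would simply record the damage. You only need enough to outline the chambers.

Nobody has established the best fraction, so freeze and cut a few practice hearts, and go lower if you find tears or escaped medium.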